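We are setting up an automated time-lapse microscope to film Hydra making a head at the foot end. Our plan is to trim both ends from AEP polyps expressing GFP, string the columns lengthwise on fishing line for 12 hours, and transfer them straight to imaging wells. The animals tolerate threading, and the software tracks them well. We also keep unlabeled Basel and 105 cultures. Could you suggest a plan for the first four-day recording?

Change the strain and add a second cut, or you may film no ectopic heads at all.

1. Use Basel in brightfield. Basel and 105 respond to transverse impalement, whereas AEP does not, although all three induce Wnt genes. AEP will probably fail with lengthwise threading too, but that is an extrapolation, so give its parental stock a few wells.
2. Remove the head and foot, thread immediately, and leave the line for 12 hours. Keep track of which end is oral.
3. Withdraw the line and cut off the oral half before loading the aboral piece. Even Basel gives few or no aboral heads without this cut, probably because the regenerating oral end recovers its inhibitory ability first.
4. Include transversely impaled Basel without head or foot as a positive control, and impaled intact polyps as a negative control.
5. Count tentacles at the original aboral end four days after injury.

Use those frequencies to size later recordings, and return to the GFP line only if its parental stock makes ectopic heads.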